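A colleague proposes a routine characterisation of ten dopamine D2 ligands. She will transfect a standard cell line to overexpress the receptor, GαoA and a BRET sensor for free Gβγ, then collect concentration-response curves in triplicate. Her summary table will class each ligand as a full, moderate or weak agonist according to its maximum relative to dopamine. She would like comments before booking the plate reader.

Most people would begin just as she does, by sorting the compounds on curve height. The difficulty is that GαoA BRET with overexpressed D2 can lift even very weak agonists to dopamine's maximum. Her table could call all ten full, despite widely different potencies. If, as seems likely, efficient coupling is filling the readout to its ceiling, those heights would say more about the cells than about the ligands.

This does not turn out alike in every laboratory, so her first plate should compare dopamine with aripiprazole, an established weak agonist, up to about 10 µM. She should run that pair in arrestin recruitment too, with extra GRK2 and identical timing. Arrestin maxima can range from around a tenth of dopamine's to the whole response, which suits her three classes. Swapping to Gαi1 would separate only a few partial agonists.

Should aripiprazole stop well short at GαoA, she can use submaximal plateaus, remembering that stronger partial agonists can still reach the top. Otherwise, she should keep GαoA for potency and assign the classes from arrestin.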